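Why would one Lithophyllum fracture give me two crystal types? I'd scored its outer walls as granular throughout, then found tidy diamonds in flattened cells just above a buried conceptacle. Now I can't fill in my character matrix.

Most likely you are comparing two tissues. The flattened cells are probably secondary hypothallus, which grew over the old conceptacle roof. In Lithophyllum, the outer (primary) wall crystals tend to form regular rhomboidal plates in the hypothallus but look ragged or granular in the perithallus, so your granular score may be misleading. This may not hold in every species and results vary between labs, so check another overgrown conceptacle or the basal hypothallus.

The next possibility is secondary calcite, since buried chambers and nearby cells can acquire cement or recrystallise, producing neat rhombs. Fracture direction could also be responsible, because the same crystals look different end on, side on or broken through.

To separate these, compare the same wall layer in ordinary tissue and the patch, at the same magnification and at two tilts. Thin, similarly sized diamonds, under about half a micron and confined within the walls, suggest a real tissue difference. Coarser crystals that project into cavities or cross wall boundaries suggest secondary growth. If shape tracks the angle of the break, suspect orientation and make a fresh fracture along the filaments.

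For the matrix, define the character as outer wall crystal shape between hypothallial filaments, seen face on in longitudinal fracture. Check about ten cells in each of three areas where possible, applying that rule to every specimen. If the diamonds recur, score rhomboidal and note the perithallial granules separately. Without hypothallus, try epithallial and meristem side walls, which published schemes use, but record the tissue and compare like with like. Code both states only if both occur in comparable cells, and use a question mark if those side walls show only grains or no clean wall is available.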